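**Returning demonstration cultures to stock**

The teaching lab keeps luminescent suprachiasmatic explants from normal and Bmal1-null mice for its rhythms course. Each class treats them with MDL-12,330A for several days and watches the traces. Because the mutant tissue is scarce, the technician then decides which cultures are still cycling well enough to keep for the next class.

1. Move the cultures into drug-free medium and record for three to seven days, to cover several cycles.
2. Keep arrhythmic mutants, even if normal cultures have resumed. Most need another change, so discarding them now wastes usable tissue.
3. Move everything into fresh medium again, because this is usually when mutants restart.
4. Record for at least one more week before sorting. Require repeated peaks, since one can simply follow feeding.
5. Log which change revived each culture, because this guidance has limited support and the timing is provisional.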